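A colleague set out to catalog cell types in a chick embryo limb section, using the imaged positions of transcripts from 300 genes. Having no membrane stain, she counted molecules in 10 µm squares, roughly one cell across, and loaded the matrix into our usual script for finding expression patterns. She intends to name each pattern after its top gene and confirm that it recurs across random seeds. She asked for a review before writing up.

The grid needs revisiting before anything is named. The script runs independent component analysis, which can separate overlapping cell types but needs enough transcripts for their genes to covary. Cell-sized squares can instead produce components representing one gene apiece. Naming by top gene would conceal this, and changing seeds would not expose it, because an abundant gene can form a very stable component.

She should count contributors. Within each component, this means standardizing the gene loadings and counting those with |z| ≥ 3. She should do so at 10, 20, 30, 40, 60 and 90 µm, each time removing squares below five transcripts, normalizing with sctransform, fitting about 100 components, flipping their extreme weights positive and keeping those with kurtosis above 3. Kurtosis is only a filter, since maximizing it favors tiny squares.

Plotting the shares with one contributor and with three or fewer will show where signatures disintegrate. Her width should sit safely above that point while preserving the limb's anatomy. About 40 µm is a reasonable first guess, but chick tissue may differ, so she should verify that scattered types retain several sensible markers.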